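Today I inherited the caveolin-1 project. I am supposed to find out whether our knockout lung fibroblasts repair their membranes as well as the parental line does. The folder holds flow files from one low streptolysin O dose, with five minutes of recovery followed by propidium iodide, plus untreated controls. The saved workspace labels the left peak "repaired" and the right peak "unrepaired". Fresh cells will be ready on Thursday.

That left peak could contain partly resealed cells. I'll overlay it on the untreated trace and look for a rightward shift or shoulder. Then I'll count everything above each line's live untreated 99th percentile as incompletely resealed, correcting for background.

Regating may not be enough, since slow cells could catch up within five minutes of mild injury. On Thursday I'll run 50–300 ng/ml, stop repair at 90 seconds and keep the gates fixed.

Other groups have had mixed results with this, so I need to image attached cells before trusting any difference.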